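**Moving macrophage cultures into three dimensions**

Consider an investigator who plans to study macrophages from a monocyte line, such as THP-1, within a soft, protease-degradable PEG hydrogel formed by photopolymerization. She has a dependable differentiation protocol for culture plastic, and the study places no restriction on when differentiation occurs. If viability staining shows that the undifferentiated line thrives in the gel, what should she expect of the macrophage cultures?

The customary approach is to differentiate on plastic, harvest and encapsulate, but this assumes that tolerance carries over from one cell state to another. THP-1 macrophages prepared this way can survive poorly in a soft PEG-norbornene gel. The same line, encapsulated as monocytes and differentiated there, remains highly viable for a week and acquires macrophage markers. Detachment injury and greater sensitivity to curing radicals are both possible explanations.

For a similar line and gel, therefore, cast the monocytes first, incubate the gels in 200 nM PMA for 72 hours, and wash twice. Allow extra gels for confirming CD11b and CD68 expression by flow cytometry.

The extent of the loss is not established, and experience differs among laboratories, so a local comparison is worthwhile. Prepare about three gels in each order, measuring viability before casting and on days 1 and 3. Replate some harvested macrophages as well, since death on plastic points to the harvest or PMA treatment. Where the design permits either order, make differentiation within the gel the default.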